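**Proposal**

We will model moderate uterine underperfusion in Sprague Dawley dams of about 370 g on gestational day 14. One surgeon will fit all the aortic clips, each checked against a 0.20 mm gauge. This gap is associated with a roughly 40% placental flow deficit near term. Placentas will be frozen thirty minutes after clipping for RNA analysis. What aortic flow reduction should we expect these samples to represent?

**Review**

Inconsistent clips would be the obvious objection, but gauging each one answers it. However, you are describing the first half hour with a number obtained days later. Responses that unfold in between can shrink an effect or even invert it. Oxygen-starved natural killer cells in mixed blood cultures make less interferon than controls at three days but more at seven, probably because the dividing controls lose output.

Near term, your dams have probably compensated for much of the obstruction. Your frozen placentas precede that recovery, so you would attribute the effects of near-occlusion to a moderate shortage.

Expect distal aortic flow to fall by around 85% or more. That estimate rests on sparse data for 0.23 mm, and your clip is tighter. For an acute 35–40%, please specify a starting gap of 0.43 mm, with 0.38 and 0.48 mm alternatives. Add pilot dams with a transit-time probe distal to the clip, and fix the gap by comparing a ten-minute baseline with the first five clipped minutes.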